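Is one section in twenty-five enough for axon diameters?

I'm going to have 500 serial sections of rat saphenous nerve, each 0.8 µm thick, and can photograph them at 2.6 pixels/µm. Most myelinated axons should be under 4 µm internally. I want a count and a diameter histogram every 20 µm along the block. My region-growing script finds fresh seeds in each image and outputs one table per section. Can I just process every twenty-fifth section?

Pick a starting section and take every twenty-fifth from there, as you propose. That gives twenty images at the 20 µm interval you want.

Wide spacing causes trouble when a tool follows individual small axons by carrying a seed from one image into the next. In that job, with tissue and resolution like yours, failures per step grow quickly enough that omitting sections increases the total corrections. Your script seeds each image afresh. Nothing crosses the gap, so a section is segmented equally well whether or not you photograph its neighbours, and fewer images simply means less work.

For each image, check the outlines for missed axons and for pale spaces between sheaths counted as axons. Then measure the area inside the myelin and convert it with d = 2√(area/π). Report counts and histograms by level, bearing in mind that largely the same fibres appear at each one.

You have no need to process the other 480 sections for this question, so go ahead with your twenty.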